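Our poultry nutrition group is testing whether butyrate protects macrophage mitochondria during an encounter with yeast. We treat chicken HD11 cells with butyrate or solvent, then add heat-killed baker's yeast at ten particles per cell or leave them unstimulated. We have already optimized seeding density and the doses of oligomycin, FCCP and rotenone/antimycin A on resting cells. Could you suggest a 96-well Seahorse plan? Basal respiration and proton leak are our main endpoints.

Begin with a pilot in which half the wells receive no FCCP. Both endpoints depend on subtracting the oxygen consumption left after rotenone/antimycin A. In macrophages loaded with mycobacteria, giving FCCP first can raise that remainder, sometimes past the starting rate, so that subtraction yields low or negative respiration. The suspected cause is an oxidative burst. Support for this is narrow and does not establish that chicken cells fed yeast behave likewise. If they do, however, butyrate could appear to protect mitochondria merely by damping the burst.

1. Seed sixteen wells for each of your four conditions on one plate, and assign eight to each of two arms.
2. After baseline readings, inject oligomycin everywhere. Next inject FCCP in one arm and matching vehicle in the other. Finish both with rotenone/antimycin A on the same schedule.
3. Normalize to cell number and plot the traces before subtracting anything. The arms should track each other until the second injection.
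4. Compare their final rates. If these match in every condition, continue with the standard assay. If the FCCP arm ends higher, keep both arms in future experiments, even when all calculated values are positive.
5. For each condition separately, average the minimum rates after rotenone/antimycin A in the vehicle arm. Do not borrow this background from resting cells, because yeast or butyrate might shift it.
6. Calculate basal respiration as the last baseline rate minus that background. Calculate leak as the oligomycin minimum minus the same background, and check that it lies between zero and basal respiration.

You can also report ATP-linked respiration, the drop caused by oligomycin, without adjustment. Be more cautious with maximal respiration, because neither arm reveals the background at the FCCP peak. Work it out using each arm's final rate, and say whether the butyrate effect survives both calculations.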